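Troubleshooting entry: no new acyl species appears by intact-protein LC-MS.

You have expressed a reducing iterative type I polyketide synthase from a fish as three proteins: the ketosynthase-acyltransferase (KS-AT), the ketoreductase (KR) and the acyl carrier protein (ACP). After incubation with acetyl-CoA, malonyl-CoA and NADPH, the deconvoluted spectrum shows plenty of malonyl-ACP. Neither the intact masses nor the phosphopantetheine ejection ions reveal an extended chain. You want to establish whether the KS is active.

A malonyl-ACP peak records loading, which requires no productive contact with the KS. An ACP cut from its synthase can load normally and still give no detectable product with its own active KS. Longer incubations and new linkers may change nothing, so test a naturally free-standing carrier now.

1. Obtain *E. coli* holo-ACP. Check by mass that it and your excised ACP carry phosphopantetheine, and match their holo concentrations.
2. Confirm acetyl priming of the KS and malonyl loading of both carriers, with a no-AT control for self-loading. If either fails, prepare acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and the transferase Sfp.
3. For each carrier, combine 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
4. Prepare controls without KS, with cerulenin, and with the KS active-site cysteine changed to alanine. The mutant exposes contaminating host synthases.
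5. Incubate 50 µL for three hours at room temperature, desalt and look for 3-hydroxybutyryl-ACP. It has the same nominal mass as malonyl-ACP, so distinguish their ejection ions at high resolution.

KS-dependent product on the bacterial carrier alone shows that your KS is competent and implicates the excised ACP. It does not establish the native rate or final product. If both carriers are blank, the question remains open. Check that the KR reduces each acetoacetyl-ACP, consider leaving the ACP tethered, and try the intact synthase, since the KS fragment may be at fault.

Evidence for this rescue is limited to one bird enzyme, and many excised ACPs work well. The parallel reactions are an inexpensive way to find out about yours.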